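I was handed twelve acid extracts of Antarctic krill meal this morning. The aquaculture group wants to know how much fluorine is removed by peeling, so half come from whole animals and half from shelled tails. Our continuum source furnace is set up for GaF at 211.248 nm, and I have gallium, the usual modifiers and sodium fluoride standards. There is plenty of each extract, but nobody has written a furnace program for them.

Shell brings calcium and phosphate, so my two groups differ in matrix. Any interference could distort the apparent benefit of peeling.

My instinct is to run hot to break up calcium salts, but that would backfire. With excess gallium and modifiers, GaF forms well by 1200–1300 °C. Going to 1600 °C could cost me roughly 20%, probably because calcium atomizes and captures fluorine. It would also strengthen the false signal from phosphate. I can't count on those cancelling.

So the vaporization setting comes first. Keeping pyrolysis at 500 °C, I'll step from 1000 to 1600 °C with a standard and both extract types, then work just past the signal peak, presumably at 1300 °C. The evidence for those error sizes is slim, so I'll also check a standard with and without shell-like levels of calcium and phosphate.

Then I'll dilute to about 0.1 mg/L and use a 0.1 mg/L standard addition at equal dilution. If the spectra still look crowded, I'll dilute more, watching the gallium blank, since a spike won't fix overlapping absorption.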